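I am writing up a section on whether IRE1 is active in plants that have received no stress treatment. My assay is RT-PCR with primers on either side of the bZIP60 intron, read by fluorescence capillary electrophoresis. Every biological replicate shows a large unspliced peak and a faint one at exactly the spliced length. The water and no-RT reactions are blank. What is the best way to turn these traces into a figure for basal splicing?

Integrating the faint peak as it stands could report basal splicing where there is none. Unspliced bZIP60 can itself yield a reproducible PCR product of that length, probably through its double hairpin. Your blanks contain no amplifiable unspliced template, so they cannot reveal this.

Rerun the samples alongside genomic DNA replicates at a similar unspliced input, with identical PCR conditions and on the same capillary run. Their spliced-size signal is the background to subtract. Add IRE1 double mutant cDNA if available, and a DTT-treated positive control.

Next, check linearity by diluting the template. If both peaks are linear, report 100 × (f − b) / (1 − b), where f and b are the spliced-size fractions of total molar signal in the sample and genomic DNA. If the unspliced peak saturates, percentages will be inflated. Instead, read copies from a standard curve of in vitro transcribed spliced RNA, convert to copies per microgram, and subtract the background in those units.

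Claim splicing only where the uncorrected signal exceeds the background mean by three standard deviations. Otherwise, write "no splicing detected above background."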